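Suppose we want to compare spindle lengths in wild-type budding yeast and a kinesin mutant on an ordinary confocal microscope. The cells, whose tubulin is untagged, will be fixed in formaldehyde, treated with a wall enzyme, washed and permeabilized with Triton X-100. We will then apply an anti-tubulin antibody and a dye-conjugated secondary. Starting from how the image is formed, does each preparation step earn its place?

Spindle brightness depends on bound dye, which depends on antibodies reaching tubulin. The wall and membrane both block antibodies, so both must be opened.

Omitting Triton before wall digestion can save signal when yeast are expanded and imaged through a fluorescent protein, as it does for one mScarlet-I fusion. Here the tubulin is untagged, and all the fluorescence arrives after permeabilization. There is no existing signal to protect, while dropping detergent would restrict staining. We therefore digest the walls, wash out the enzyme, permeabilize with Triton and stain as planned.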